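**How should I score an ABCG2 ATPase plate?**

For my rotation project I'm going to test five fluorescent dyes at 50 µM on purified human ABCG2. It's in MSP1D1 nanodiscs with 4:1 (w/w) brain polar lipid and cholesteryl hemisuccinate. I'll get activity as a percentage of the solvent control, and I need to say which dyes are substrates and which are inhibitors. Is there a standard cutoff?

No cutoff will separate them safely. Topotecan is transported, yet at 50 µM it scores below 100% in your type of disc and above 100% in liposomes. Estrone-3-sulfate (E1S) at 50 µM stimulates in both, so you'll have to find out how your dyes behave.

For any dye below 100%, here is one workable follow-up:

1. Put ABCG2 into 4:1 brain polar lipid/cholesterol liposomes at 100:1 lipid/protein, both by weight.
2. Assay with and without 50 µM dye (37 °C, 2 mM ATP, 10 mM MgCl₂). Set dye-free liposomes as 100%. Borrowing the much higher disc baseline could make stimulation look like inhibition.
3. Measure uptake of the dye itself with and without ATP, as competing with another substrate doesn't prove it's carried. Your positive control is 50 µM E1S with tritiated tracer (30 °C, 2 mM ATP, 5 mM MgCl₂).

The uptake assay needs validating for each dye, so seeing nothing doesn't make one a pure inhibitor. Score any dye with ATP-dependent uptake as a substrate, regardless of its plate percentage.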